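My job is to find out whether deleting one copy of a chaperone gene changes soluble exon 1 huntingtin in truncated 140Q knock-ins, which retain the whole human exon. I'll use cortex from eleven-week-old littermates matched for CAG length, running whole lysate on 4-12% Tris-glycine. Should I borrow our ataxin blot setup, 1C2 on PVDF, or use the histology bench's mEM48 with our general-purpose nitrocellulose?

Unequal repeats would be everyone's first concern, but the groups are matched. The less obvious issue is that I'm tempted to choose by reputation earned elsewhere. A repeated motif can behave differently in different proteins, and success with one says little about trace amounts of another.

The ataxin setup sounds ideal for polyglutamine, yet 1C2 can miss this huntingtin fragment, and PVDF can fail to retain it. Both genotypes could read as background, concealing any chaperone effect. Although mEM48 is famous for inclusions, it detects the soluble fragment on blots too.

I'll take the second option, titrating mEM48 from 1:50 and transferring the stack for aggregates. Because labs don't all agree, I'll try both setups on one lysate first. Every gel gets wild type, to expose IgG heavy chain, and a repeat-matched exon 1 transgenic to mark the fragment. I'll look near 50 kDa, remembering that Tris-acetate could move it to around 100 kDa.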